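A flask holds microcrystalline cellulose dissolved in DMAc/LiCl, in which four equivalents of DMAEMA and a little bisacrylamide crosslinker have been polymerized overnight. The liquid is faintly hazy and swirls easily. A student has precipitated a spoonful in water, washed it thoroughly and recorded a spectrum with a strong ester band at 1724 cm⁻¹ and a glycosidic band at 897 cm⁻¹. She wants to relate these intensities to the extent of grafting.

Let C be the cellulose mass, G the polymer accompanying dissolved cellulose through washing, and M the mass of crosslinked PDMAEMA microgel. Water regenerates cellulose around the microgel, which no wash dissolves. Assuming linear absorbance with a shared constant k, the spoonful gives:

R(whole) = I(1724)/I(897) = k(G + M)/C.

The desired index is R(soluble) = kG/C. Dividing gives:

R(whole)/R(soluble) = 1 + M/G.

M can be around ten times G or more, but the proportion varies, so one spectrum cannot yield G. M must be removed physically.

Since the particles measure about 30 µm, they sediment once the liquid is thinned. Dilute the remaining mixture fivefold with water-free DMAc/LiCl (6.6 wt% salt), centrifuge at 1,450 × g for 10 minutes, and pass the supernatant through 10–16 µm sintered glass. Only then precipitate in water. Soak for five days, renewing the water every two, vacuum-dry and measure R(soluble).

The derivation assumes that no cellulose sediments, so confirm that the washed pellet lacks the 897 cm⁻¹ band. G may also include fine gel or trapped chains, so it does not demonstrate covalent grafting.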